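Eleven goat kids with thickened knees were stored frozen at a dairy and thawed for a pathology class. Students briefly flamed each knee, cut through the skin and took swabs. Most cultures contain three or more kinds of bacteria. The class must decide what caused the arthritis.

**Flaming alone is customary, but leaves bacteria alive. Why?**

Hair and folds protect skin flora that multiplied during thawing, and cutting drags them inside.

**What should change most?**

Disinfect with 70% alcohol beforehand. When the site is dry and the alcohol put away, flame for 2–4 seconds. The benefit is unconfirmed in goats, so monitor the proportion of mixed cultures.

**Can any growth then be trusted?**

Considerable contamination will probably persist. Swab an outwardly normal knee first for comparison, and favor pathogens growing abundantly and alone from knees with lesions.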